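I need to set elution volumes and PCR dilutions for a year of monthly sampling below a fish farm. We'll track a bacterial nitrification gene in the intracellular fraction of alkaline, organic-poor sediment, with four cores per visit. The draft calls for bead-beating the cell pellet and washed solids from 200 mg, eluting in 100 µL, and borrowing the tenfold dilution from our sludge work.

Those volumes all rest on a recovery figure borrowed from another material, with that material present as the cells burst. Solids deliver attached cells but may also strip DNA from the lysate or hinder breakage. Which effect wins can change with the matrix.

Sludge can benefit from keeping its solids, whereas sediment like ours can return under 1%. Diluting such an extract tenfold could give me months of nondetects that look like an absence of nitrifiers. Extra cores wouldn't repair that.

So I must decide whether to separate the cells before I fix any volumes. Other labs' findings are inconsistent, and I need our own. I'll spike replicates with about 10^7 each of distinguishable gram-positive and gram-negative cells, wait 15 minutes, and extract the cell pellet, solids and combination with the same buffers. If the combination falls short of the pellet, the solids stay out or get their own tube. I'll then use that method's recovery and native gene counts to choose the elution volume, and take the smallest dilution that removes inhibition.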